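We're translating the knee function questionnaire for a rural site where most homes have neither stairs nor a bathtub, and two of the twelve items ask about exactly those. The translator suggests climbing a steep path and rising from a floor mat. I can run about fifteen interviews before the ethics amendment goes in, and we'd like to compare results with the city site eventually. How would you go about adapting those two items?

I'd take both suggestions into the interviews, each with a backup, aiming to match the original's demand on the knee. Ask the developer for permission now.

The steep path is a reasonable substitute for stairs, provided you keep the original direction, up or down. A high step or bank is a good backup. Rising from a mat needs deep flexion and may be harder than using a bath, so also try stepping over a knee-high obstacle.

- Run three rounds of five interviews, mixing age, sex and severity. Revise between rounds and use the last to confirm the wording.
- Ask what people pictured, when they last did it and why they chose their answer. Switch to the backup if the activity is rare or answers reflect breathlessness or footing more than knees.
- Have the final wording independently back-translated.

For the city comparison, treat both replacements as new items, since raw totals may not be equivalent. Link the sites through the ten shared items in a Rasch model, after checking that those behave alike, ideally with 150 to 200 people per site. With fewer, compare scores on the shared ten.

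Include the backups in the amendment, plus permission for city participants to answer both old and new items, which lets you compare their difficulty directly.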